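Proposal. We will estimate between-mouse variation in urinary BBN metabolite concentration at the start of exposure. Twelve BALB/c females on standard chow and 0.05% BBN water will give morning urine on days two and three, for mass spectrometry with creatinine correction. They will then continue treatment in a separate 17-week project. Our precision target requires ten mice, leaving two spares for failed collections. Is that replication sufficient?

Review. A small reserve assumes that animals will stay available and comparable, which can be wrong when a strain sickens earlier than a model's reputation suggests. These mice are such a case. BALB/c females on this regimen often lose weight and die before week 20, most likely from invasive carcinoma of the renal pelvis or ureter.

To bias your estimate, however, those tumors would have to remove mice or alter their urine before sampling ends. They take weeks to develop, and your last sample is taken on day three. Many of these animals may well develop cancer in the later project, but that cannot change urine already in the freezer.

Twelve mice are sufficient for your stated target. Collect at the same hour on both mornings, freeze promptly, and analyze every mouse with usable samples, as proposed.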